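One extra phosphate, about 80 daltons, can hide the largest class of peptides in an RNA crosslinking experiment. The software seeks only the RNA remnants on its list, and the obvious list allows one phosphate per nucleotide. The second possibly comes from longer remnants breaking down. What I take from this reading is that a list's omissions look exactly like real absences.

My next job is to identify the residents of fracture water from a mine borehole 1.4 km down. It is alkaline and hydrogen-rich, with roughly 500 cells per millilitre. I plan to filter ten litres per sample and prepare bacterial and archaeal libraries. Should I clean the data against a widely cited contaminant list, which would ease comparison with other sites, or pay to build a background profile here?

The cited list would be my table of expected remnants. Its compilers were mostly surveying bacteria, so archaea are the form that nobody entered, although methanogens are known to appear in extraction blanks. I would underestimate contamination and credit the difference to the borehole. With all that hydrogen, I'd hardly question a methanogen.

The remedy doesn't quite carry over. The spectrometrist can add the missing mass, but if I added methanogen genera to a deletion list I might erase real inhabitants. Contaminants also vary between studies.

I'll build the local profile, since neither escaping a list nor matching the chemistry makes an archaeon indigenous. That means sequencing field, mine service water, extraction and no-template controls with the archaeal primers as well as the bacterial ones, however empty the gel looks. Before removing anything, I'll compare counts and prevalence at single-nucleotide resolution. Methanogens found repeatedly in fracture water and never in controls go down as probable residents, and those comparably represented in controls as possible contaminants.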